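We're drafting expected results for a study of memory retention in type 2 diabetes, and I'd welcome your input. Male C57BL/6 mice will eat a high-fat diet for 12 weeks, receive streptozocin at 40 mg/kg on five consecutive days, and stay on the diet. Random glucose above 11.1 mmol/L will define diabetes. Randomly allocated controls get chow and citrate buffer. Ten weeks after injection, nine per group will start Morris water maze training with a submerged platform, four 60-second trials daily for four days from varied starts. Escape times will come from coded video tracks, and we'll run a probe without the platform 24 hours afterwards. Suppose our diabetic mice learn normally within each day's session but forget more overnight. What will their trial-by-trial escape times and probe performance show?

I first ask what separates these groups besides memory. The diabetic mice may differ in weight, buoyancy, stamina and nerve function, and escape time depends on speed as well as route. Subtracting one day's last trial from the next day's first won't fully cancel that, because slower swimming adds more seconds to longer paths. Still, a rough 10 to 20% slowing would only stretch a 5-second overnight loss to about 6 seconds. It could not create a large deficit confined to first trials, and the tracks will provide path length and speed to check it.

I also wonder whether both groups enter each night knowing the same amount. If diabetic mice start further behind and improve by the same amount, they will finish behind too, so a poor probe could partly reflect weaker final learning. Four trials should allow considerable catching up, however, and any remaining gap would itself follow from the forgetting you propose. I would read the probe alongside the last trials of day four.

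I therefore expect a sawtooth curve with larger teeth in the diabetic group. On day one, both groups should start near the 60-second limit and improve similarly. On days two to four, controls should begin somewhat slower than they finished the previous day, while diabetic mice rebound further towards their starting times, then close much of the gap by trials three and four. As a rough illustration, after both finish at 25 seconds, controls might restart at 30 and diabetic mice at 42. Daily averages would make this look like slower learning, so plot individual trials and compare the three overnight changes. In the 24-hour probe, diabetic mice should spend less time in the target quadrant, closer to the 25% chance level though possibly above it, search further from the platform site and cross it less often.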